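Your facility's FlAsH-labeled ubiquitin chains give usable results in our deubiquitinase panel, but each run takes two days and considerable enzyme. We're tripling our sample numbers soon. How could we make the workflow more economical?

I'd move routine samples to a 384-well fluorescence polarization assay and keep gels for confirmation. One well gives a whole time course, which saves enzyme and removes most of the sampling, electrophoresis and band quantification.

First check that your chains give enough signal change. Compare each intact substrate with a complete USP2 digest, aiming for a drop of at least 30 to 40 mP and a Z′ above 0.5. Chains carrying one label work best, because energy transfer between neighboring dyes can shrink the window.

Before settling on enzyme amounts, compare labeled and unlabeled chains once per enzyme on a Coomassie gel. FlAsH may be fine for your panel, but it impairs USP54, and adding more enzyme hides the problem. For USP54, or any enzyme that cuts the labeled chains more slowly, switch to TAMRA-maleimide on a single C-terminal cysteine of the proximal ubiquitin and repeat the comparison.

Start with 15 to 20 µL reactions in black, low-volume, nonbinding plates, using 100 nM chain in 25 mM HEPES pH 7.5, 100 mM NaCl, 0.5 mM TCEP and 0.01% Tween-20. Read every minute for an hour, with fluorescein filters for FlAsH. Titrate each enzyme once, from about 1 to 300 nM (up to a few µM for weak ones), then use the lowest concentration that gives a clear rate. Run duplicates, with intact chain, fully digested chain and a reference enzyme on every plate. Before switching, compare about ten samples by both methods, including some weak ones.

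If the window is too small, you lack a suitable reader, or you need to see intermediates, streamline the gels instead. Use 10 µL reactions in PCR plates, take two time points, such as 10 and 60 minutes, and scan 26-well precast gels directly without staining. Use TCEP in the sample buffer and skip boiling to preserve the label and chains. For stable but scarce enzymes, a quarter of the concentration for four times as long should give similar conversion. Once you know an enzyme's preference, test routine samples on that linkage alone.

Whichever format you choose, take any labeling and cleanup out of the individual runs by preparing one large batch and storing single-use aliquots in the dark at −80 °C. If you currently label overnight, that alone could save a day. Freeze enzymes in small, concentrated aliquots too, since discarded dilutions can consume more than the assay does.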